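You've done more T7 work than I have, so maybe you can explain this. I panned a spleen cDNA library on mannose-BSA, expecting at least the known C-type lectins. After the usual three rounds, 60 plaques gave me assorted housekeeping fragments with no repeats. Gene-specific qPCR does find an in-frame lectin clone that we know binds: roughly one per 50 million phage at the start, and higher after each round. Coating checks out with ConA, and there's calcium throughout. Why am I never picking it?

Most likely it's enriching but is still too rare to pick. Glycan binding is weak and recombinants can grow slowly, so net enrichment may be only 10- to 15-fold per round. Three rounds would then leave yours at one in 15,000 to 50,000, far beyond 60 plaques.

Keep panning from round three, saving each round. I'd expect six or seven in total and plan for eight. Your rate may differ, so divide lectin copies by total phage copies in each round's qPCR to get its fraction f and the gain per round, E. Reaching 10% takes about log(0.1/f)/log(E) more rounds.

If the gain is only a few-fold or stalls, extra rounds may not help, so compare samples before and after amplification. Losses there call for harvesting promptly at lysis, while weak selection calls for BSA preclearing and elution with mannose or EDTA.

To recover it now, screen plaque pools by PCR. For other rare lectins, deep-sequence the rounds, since long selections leave few clones, and start any repeat with at least 10^10 pfu.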